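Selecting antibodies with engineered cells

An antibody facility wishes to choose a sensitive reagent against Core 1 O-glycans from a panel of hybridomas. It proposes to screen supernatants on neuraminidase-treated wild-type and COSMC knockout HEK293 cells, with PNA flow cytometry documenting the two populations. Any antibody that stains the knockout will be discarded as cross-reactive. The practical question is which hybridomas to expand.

The negative cells in this screen lack a chaperone but still carry the Core 1 synthase, C1GALT1. In HEK293 that distinction matters. COSMC2, a homolog originally classed as a pseudogene, partly replaces COSMC and preserves weak PNA reactivity. The cells probably display a little true Core 1, so a rule that rejects every antibody binding to them risks discarding the most sensitive candidates.

The screening line should be changed before any hybridoma is lost. Additional knockout of COSMC2 removes the remaining PNA reactivity, and requires guides and genotyping primers able to distinguish it from COSMC. Knockout of C1GALT1 is especially suitable here, since an antibody may detect traces that a lectin misses, and removing the enzyme stops synthesis whichever chaperone is present.

Test each supernatant on wild type and a verified C1GALT1 knockout after identical neuraminidase treatment, with secondary-only controls. Expand the hybridomas that stain wild type and leave the enzyme knockout at background, even if they weakly stain the COSMC clone.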